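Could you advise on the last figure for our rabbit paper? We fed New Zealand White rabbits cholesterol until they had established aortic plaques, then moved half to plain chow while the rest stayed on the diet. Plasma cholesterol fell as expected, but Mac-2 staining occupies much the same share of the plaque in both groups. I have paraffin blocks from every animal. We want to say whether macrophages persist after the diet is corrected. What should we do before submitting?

Cut new sections and measure total macrophage content with RAM11. Mac-2 detects galectin-3, which only some plaque macrophages carry, and their share rises after cholesterol withdrawal. Your chow group could therefore have lost many macrophages while keeping the same Mac-2 signal.

1. Compare RAM11-positive area between diets, and make this your main figure.
2. Co-stain RAM11 and galectin-3 with a nuclear counterstain, or use adjacent sections. Count across the whole plaque in three to five sections per rabbit.
3. For each rabbit, divide double-positive cells by all RAM11-positive cells. Present this fraction, f, in its own panel as a measure of phenotype.
4. Multiply your chow-to-cholesterol Mac-2 ratio by f(cholesterol)/f(chow). The answer should roughly match the RAM11 ratio, although areas and counts will not agree exactly.
5. Add collagen, smooth muscle and necrotic core measurements if you intend to discuss stability.

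Until then, you can report only that Mac-2-positive area was similar. Whether the macrophages persisted is still undetermined.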